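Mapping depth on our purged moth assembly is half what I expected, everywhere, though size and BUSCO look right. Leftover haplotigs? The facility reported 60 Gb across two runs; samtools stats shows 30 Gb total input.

It looks as though only one of the two runs was mapped. Samtools saw 30 Gb of the reported 60 Gb, which accounts for the halved depth. Leftover haplotigs would lower depth only in duplicated regions and inflate both assembly size and duplicated BUSCOs, so your assembly is probably fine.

Run seqkit stats on all the delivered read files and compare the totals with the facility's report for each run. The result tells you which fix you need:

- If the files total 60 Gb, reads were left out during mapping. Check the command in the @PG lines from samtools view -H for a missing file, an incomplete wildcard or an unmerged BAM. Map the missing run with the same settings and its own read group, then sort, merge and index.

- If they total 30 Gb and come from one run, the other was probably never downloaded or delivered. Read names or headers usually identify the run. Ask for the missing files and their checksums.

- If they total 30 Gb and include both runs, ask what the 60 Gb refers to. It may be raw yield before quality filtering or demultiplexing, in which case your depth is correct and the expectation needs revising.

In the samtools stats output, make sure you're reading "total length" and compare it with "bases mapped (cigar)". If unmapped reads were dropped or the BAM was filtered, the total will understate what went in. Mapped bases divided by assembly size should roughly match your observed depth, so 30 Gb on a 500 Mb genome would give up to 60x.

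Once both runs are in, the main peak should double, and there's no reason to purge again on this evidence. A remaining half-depth Z chromosome is normal if the moth was female. Do check whether the assembler also received only one run. If so, and both came from the same individual, reassembling with everything may improve contiguity.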